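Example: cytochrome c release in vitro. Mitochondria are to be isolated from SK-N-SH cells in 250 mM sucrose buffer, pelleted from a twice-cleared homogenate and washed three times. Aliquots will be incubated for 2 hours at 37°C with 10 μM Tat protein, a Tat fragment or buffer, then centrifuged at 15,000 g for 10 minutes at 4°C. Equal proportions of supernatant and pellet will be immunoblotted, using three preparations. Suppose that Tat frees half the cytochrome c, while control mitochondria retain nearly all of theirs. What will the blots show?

The comparison depends on freed cytochrome c staying in the supernatant while mitochondria pellet. Ten minutes at 15,000 g sediments mitochondria, including swollen ones, but not a soluble 12-kDa protein. Loading equal proportions makes the two fractions directly comparable and avoids any distortion from added Tat contributing to total protein.

One possible difference is membrane binding. Cytochrome c is cationic and can cling to anionic lipids in low-salt sucrose, so permeabilization can exceed the release observed. To hide the effect, however, most of the freed protein would have to rebind. Here half is taken to be actually freed, and the strongly cationic Tat would tend to compete for those sites.

Leakage during isolation or two hours at 37°C could also raise the background. The washes remove previously released protein, and the controls are stated to retain nearly all of theirs, so this contribution is small.

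The blots should show cytochrome c at about 12 to 15 kDa, divided roughly equally between supernatant and pellet after Tat treatment, with the pellet band about half as strong as the control's at unsaturated exposure. Buffer controls should show a strong pellet band and little or no supernatant signal. The fragment will resemble buffer if it is inactive, which the stated facts do not establish.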